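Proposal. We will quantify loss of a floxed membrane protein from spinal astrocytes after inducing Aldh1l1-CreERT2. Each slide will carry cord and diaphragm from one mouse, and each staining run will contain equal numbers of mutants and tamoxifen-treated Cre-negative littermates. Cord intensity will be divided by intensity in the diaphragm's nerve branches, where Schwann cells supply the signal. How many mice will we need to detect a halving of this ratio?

Review. Variation between staining runs would be the usual objection, but your balanced runs keep it from favouring either genotype. I am more concerned that the denominator is considered untouchable because of what a marker is called. Markers are named after a limited search, and often prove to be shared when someone looks elsewhere. Chromatin researchers meet this with MPP8, a protein used to track the silencing complex HUSH. It also binds the genome with other partners, so its signal can conceal loss of the complex.

In your design, the driver may be acting in Schwann cells as well as astrocytes. Numerator and denominator would then fall together, pushing the mutant ratio towards the control value. A successful deletion could look like a failure, however many mice you used.

Please do not assume that Aldh1l1-CreERT2 leaves peripheral nerves alone. Aldh1l1 colocalizes with the Schwann cell marker S100 in tongue, and the driver can significantly decrease a floxed protein in nerves there. The evidence is narrow and does not cover diaphragm, so co-stain that tissue for Aldh1l1 and S100 and compare its nerve signal between genotypes. Meanwhile, drop the ratio. Compare background-subtracted cord intensity directly with that of the littermates in each run, and calculate group size from the variation among per-mouse averages.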